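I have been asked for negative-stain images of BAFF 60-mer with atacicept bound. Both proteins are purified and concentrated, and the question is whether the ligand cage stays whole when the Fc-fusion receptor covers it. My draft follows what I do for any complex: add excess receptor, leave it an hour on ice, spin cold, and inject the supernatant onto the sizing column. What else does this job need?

I need to follow the pellet. This pair precipitates almost completely on ice, so my draft would send little but free receptor to the column. The solid will look hopelessly crosslinked, yet it should dissolve at room temperature into intact, coated particles.

I will chill and rewarm a few microliters first. If they clear, I will collect the cold pellet and dissolve it in room-temperature buffer. Any further spin, the column, its buffer and the fractions must stay at room temperature too, because chilling brings the precipitate back.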